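**Transducing NK cells in thickened medium**

In small cultures of feeder-expanded primary human NK cells, thickening the medium with methylcellulose raises transduction by lentivirus carrying the baboon endogenous virus (BaEV) envelope. Five times more vector only about doubles transduction, whereas raising viscosity from the usual 0.8 centipoise (cP) to 3 cP increases it roughly five- to eightfold. The benefit falls above 3 cP. Viability and killing are not detectably affected.

Viscosity may prolong vector-receptor contact, but this has not been shown. Dextran also works, though slightly less well, and the polymer itself may contribute, so re-optimise if you change polymer or grade.

**What to do**

- When vector is limiting, thicken to 3 cP. This outperforms most commercial enhancers, and adding them on top gives no further gain.
- When choosing an envelope, use BaEV. With VSV-G, thickening helps somewhat at low doses but does not raise maximum NK transduction.
- When setting the dose, titre on NK cells. Expect HEK293T titres to understate BaEV activity and overstate VSV-G activity.

Use a 3% stock of 56 kDa methylcellulose in IMDM. Take the concentration giving 3 cP from published values for that grade, or time dilutions through a capillary viscometer at 37°C, where viscosity in cP is about 0.69 × sample time / water time. Stock volume equals final volume × target percentage / 3, counting the liquid added with cells and vector.

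A workable setup uses cells expanded for seven days, at 100,000 per well in a 96-well plate, in about 200 µL containing methylcellulose, vector and 100 U/mL IL-2. Start with 1–2 µL of 200-fold concentrated reporter vector; a lower-titre chimeric antigen receptor (CAR) vector may need around 20 µL. Incubate for 24 hours, since 48 adds nothing. Wash with warm medium and restart expansion the next day. Early reporter expression overstates stable transduction, so read on day nine.

**Where it applies**

The benefit covers reporter, CAR and Cas9 cargoes. It extends to RD114 gammaretrovirus in NK cells, and to T cells and CD34+ stem cells with either lentiviral envelope. It is not established for resting or feeder-free NK cells or for larger vessels, nor is an advantage over spinoculation. Ordinary medium remains reasonable when it already yields enough modified cells.

**Deciding**

Split one donor's cells between ordinary and 3 cP medium at the same non-saturating dose, and count viable transduced cells on day nine. If yield rises, confirm across donors and reduce the vector. Otherwise, verify viscosity and try nearby concentrations, keeping your usual method if none helps. If you cannot compare, use BaEV at 3 cP for 24 hours.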